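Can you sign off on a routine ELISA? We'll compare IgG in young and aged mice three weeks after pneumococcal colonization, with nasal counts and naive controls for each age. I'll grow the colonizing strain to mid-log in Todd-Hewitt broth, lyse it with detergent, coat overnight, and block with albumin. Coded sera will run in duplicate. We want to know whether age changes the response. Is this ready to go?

Higher background binding in old mice would be most reviewers' question, and your age-matched naive controls cover it. What remains is that the test antigen is produced under conditions far from those of the exposure. Keeping the genotype constant doesn't keep the proteins constant, and any part of a response aimed at proteins the culture scarcely makes is largely invisible.

In your animals the strain will grow in aggregates and biofilms, while in your tube it will be dispersed. Both age groups are likely to read low, and if age affects the unseen portion, you could wrongly find that it makes no difference.

I'd add one thing first. Sera from colonized mice bind biofilm lysate more strongly than broth lysate, probably because of those shifts in expression, so a null result needs both coatings behind it. The evidence covers few strains and doesn't tell us what age will do.

Check your strain by crystal violet, reading at 595 nm, and bring in a strong biofilm former if it adheres poorly. Dilute it 1:100 into Todd-Hewitt broth with 0.5% yeast extract in a 100 mm polystyrene dish. Leave it for 24 hours at 37°C in 5% CO₂, wash gently twice, and collect the layer in 1 mL PBS. Pellet and lyse it just like the broth cells, keeping residual detergent low and equal. Coat both at 2 µg/mL overnight at 4°C, and report the age comparison on each.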